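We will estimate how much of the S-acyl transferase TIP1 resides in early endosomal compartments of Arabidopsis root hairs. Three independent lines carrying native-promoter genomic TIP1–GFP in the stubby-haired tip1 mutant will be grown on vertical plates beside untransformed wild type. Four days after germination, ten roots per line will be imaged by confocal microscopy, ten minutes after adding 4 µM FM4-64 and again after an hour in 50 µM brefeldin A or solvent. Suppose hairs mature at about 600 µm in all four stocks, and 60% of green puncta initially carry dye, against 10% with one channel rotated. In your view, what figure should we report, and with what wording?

The estimate depends on the fusion going where native TIP1 goes. A tag could misdirect it, but this construct uses the native promoter and restores wild-type hair length in three independent mutant lines. With no functional untagged copy to account for that rescue, substantial mislocalisation is unlikely.

Ten minutes of FM4-64 uptake mainly labels the trans-Golgi network/early endosome, before much dye reaches later compartments. The 60% overlap far exceeds the 10% obtained by rotation, so crowding cannot explain it. Correcting for chance would give about 56%, which changes little. Brefeldin A aggregates compartments, so joint movement into its bodies would support their identity, but the figure should come from the initial images.

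Report 60%, with variation among roots and lines, and express it as a share of puncta, since those are what was counted: "In root hairs of complemented tip1 plants, about 60% of TIP1–GFP puncta colocalised with FM4-64-labelled trans-Golgi network/early endosomes after ten minutes of uptake, compared with 10% in rotated-channel controls."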